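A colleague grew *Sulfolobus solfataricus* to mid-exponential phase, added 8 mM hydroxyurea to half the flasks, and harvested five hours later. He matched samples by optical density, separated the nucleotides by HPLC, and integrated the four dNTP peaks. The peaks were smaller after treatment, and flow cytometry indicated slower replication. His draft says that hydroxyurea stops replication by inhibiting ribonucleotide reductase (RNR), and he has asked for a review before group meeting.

Establish how many intact cells each extract represents before interpreting any peak. This exposure can kill a third or more of the culture, and dead cells still scatter light after their nucleotides have leaked out. Smaller peaks could therefore appear with RNR fully active.

There is also reason to expect the opposite of starvation. This organism uses a class II RNR, which hydroxyurea appears to spare. Continued production with slower incorporation should leave dNTPs unspent. I recommend the following revision.

1. Integrate the four NTP peaks in the existing traces. If they shrank too, suspect cell death.
2. Repeat across doses and times, down to the gentlest exposure that slows replication. Record intact cell counts, viability and DNA content throughout.
3. Collect equal numbers of cells, about 3 × 10¹⁰, by filtration into ice-cold 10% trichloroacetic acid containing 15 mM MgCl₂. Measure all eight nucleotides per extract.
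4. Test whether summed NTPs follow intact cell number. If so, divide each dNTP by that sum, then divide the treated ratio by the untreated ratio.
5. If NTPs per intact cell have moved, use dNTPs per intact cell. An NTP increase would make the ratio suggest depletion, while a decrease would exaggerate accumulation.
6. Show absolute amounts alongside, and note any enrichment in early S phase, which can alter population averages.
7. Judge the pools as a set. Several large decreases would support the draft, whereas increases in most would argue against it.

I would anticipate roughly doubled or tripled ratios for dATP, dGTP and dTTP. The dCTP ratio may drop by up to half, which could affect forks but would not prove RNR inhibition. These expectations rest on limited data, and other labs' findings are mixed, so he should verify them in his own cultures.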